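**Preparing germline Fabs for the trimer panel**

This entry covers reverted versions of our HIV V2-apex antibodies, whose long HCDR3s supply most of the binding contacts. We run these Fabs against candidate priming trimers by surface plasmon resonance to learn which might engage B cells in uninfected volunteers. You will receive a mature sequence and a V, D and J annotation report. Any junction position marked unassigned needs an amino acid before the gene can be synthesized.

The usual practice is to choose the mature or D-encoded residue by alignment, but that models one donor's history, while volunteers may commonly carry something else.

1. Gather deep repertoires from several unexposed people, because these precursors are rare.
2. Search long HCDR3s for the same reverted D-J stretch, leaving the unassigned position open so that any residue can emerge.
3. Score each clonotype once per person, so that expansions cannot dominate.
4. Use the most frequent residue, even if binding suffers, because the Fab represents recipients.
5. Recount without each donor, since an unstable winner is uncertain.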